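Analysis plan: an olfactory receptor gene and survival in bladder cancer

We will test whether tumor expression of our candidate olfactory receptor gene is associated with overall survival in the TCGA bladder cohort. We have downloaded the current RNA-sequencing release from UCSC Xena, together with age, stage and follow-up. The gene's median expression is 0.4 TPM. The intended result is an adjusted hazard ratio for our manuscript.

Analyze both Xena's STAR and legacy RSEM values, designating STAR as primary before examining outcomes. With so few reads, quantifications of the same patients can correlate at only about 0.4 and support different survival conclusions. Evidence for this is limited, so measure agreement here: in patients present in both sources, calculate Spearman and Pearson correlations and the fraction on the same side of the median. Standardize each already logged source as z = (x − mean)/SD, and fit Cox models with identical patients and covariates. Report agreement and both hazard ratios with intervals. If conclusions differ, keep the primary estimate and call it processing-sensitive.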